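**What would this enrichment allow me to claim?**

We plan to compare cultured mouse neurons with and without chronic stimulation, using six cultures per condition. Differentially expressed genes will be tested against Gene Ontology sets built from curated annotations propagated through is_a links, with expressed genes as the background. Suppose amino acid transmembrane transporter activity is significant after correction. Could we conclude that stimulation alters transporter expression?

**Best answer**

The usual objection is a background that makes any neuronal function look enriched, but using expressed genes deals with that.

What remains is that you would interpret a set by its heading, when its contents are gathered from subcategories. A misfiled subcategory lends its behaviour to the heading, and the statistics can't tell that it doesn't belong.

In neurons, a shift in glutamate receptor expression could supply your whole signal. You would then report altered transporters when none had changed.

This is possible because sound annotations can travel up unsound is_a links. GO's 2025-03-16 release classes glutamate-gated ion channels (GO:0004970) as amino acid transporters (GO:0015171), even though glutamate gates them and inorganic ions go through.

Before claiming anything, compare each contributing descendant in your release with the requirement that an amino acid is moved across a membrane. Cut the GO:0004970 branch from this set, plus any others that fail. Refill the set from direct annotations, retaining genes with independent, valid transport support, and run the test on that. Enrichment in the pruned set would support your claim.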